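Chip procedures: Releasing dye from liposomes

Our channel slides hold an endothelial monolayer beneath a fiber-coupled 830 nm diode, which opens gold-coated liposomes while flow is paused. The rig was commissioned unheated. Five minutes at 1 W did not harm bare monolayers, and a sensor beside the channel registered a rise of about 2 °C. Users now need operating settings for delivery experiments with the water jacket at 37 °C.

1. Treat 1 W as damaging once the jacket is on. A warm start can divide the tolerable output by about three to five.
2. Do not clear a setting by calculating thermal dose from the sensor. It suggests a benign 39 °C, but the illuminated monolayer may be hotter, with little margin left before injury.
3. Equilibrate liposome-free channels at 37 °C, pause flow, and apply 0, 100, 200, 300, 400 or 500 mW for five minutes. Beginning at a tenth matters because even a third may be too much.
4. A day later, measure metabolism, cell number and death staining against the zero-power channel. Staining alone overlooks missing cells.
5. Adopt an output below the earliest loss that retains at least 90% viability on three occasions. If none qualifies, go lower. The size of the shift is uncertain in chips, so repeat this whenever the cells or jacket change.
6. Add liposomes at a concentration shown to be nontoxic, keeping untreated, light-only and liposome-only channels. These help separate triggered delivery from injury.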